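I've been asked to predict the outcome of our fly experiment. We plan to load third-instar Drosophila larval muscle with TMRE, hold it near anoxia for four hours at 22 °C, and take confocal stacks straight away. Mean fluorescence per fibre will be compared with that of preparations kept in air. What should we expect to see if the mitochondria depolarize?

Let me think about what that mean contains. I'm reading a stain as a gauge of one property, across a treatment harsh enough to build new structures in the cell. If those structures also take up stain, an average credits their light to the property, and does so only in the treated group.

In C. elegans muscle, even in wild types, severe hypoxia produces mitochondrial protein aggregates, and TMRE stains them as puncta. Nobody knows what it binds there, so for flies I have only a suspicion. Without puncta, I'd expect dimmer fibres. With them, the drop could shrink, vanish or reverse, and we might credit fly muscle with a tolerance it lacks.

So I'll look first, using unsaturated 63× stacks from both groups. If there are no compact spots brighter than the adjoining mitochondrion, I'll skip exclusion. If there are, I'll check them against an aggregate reporter, since polarized fragments can look similar. Then I'll outline the mitochondria generously in single background-subtracted slices, detect spots with the same settings in both groups, widen each by about one optical resolution width, and cut them out. I'll compare the median remaining intensity per larva with same-day air controls, and report puncta per field and excluded area separately.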